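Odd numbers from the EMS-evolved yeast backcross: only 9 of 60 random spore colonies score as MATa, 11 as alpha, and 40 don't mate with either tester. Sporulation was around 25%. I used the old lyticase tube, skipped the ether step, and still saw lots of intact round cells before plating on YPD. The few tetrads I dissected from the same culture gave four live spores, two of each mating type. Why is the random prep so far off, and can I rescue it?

The 40 nonmaters are almost certainly unsporulated diploids that survived the prep. At 25% sporulation, three quarters of your starting cells were unsporulated, and with weak lyticase and no ether, little would have killed them. Undigested asci probably added more, because spores that stay together mate on germination. Your 9:11 ratio and healthy tetrads say the cross itself is fine.

You can keep the 20 maters after streaking for single colonies and retesting. To confirm the diagnosis, run MAT PCR on a few nonmaters. Two bands indicate diploids or mixed colonies, while one would suggest a sterile haploid, which your tetrads make unlikely.

For more segregants, go back to the sporulated culture, which keeps for weeks in water at 4°C:

1. Digest about 10⁸ cells in 1 mL of water with fresh Zymolyase 100T at 0.5 mg/mL and 2 µL of 2-mercaptoethanol, for one to two hours at 30°C. Leave out sorbitol so that vegetative cells burst.
2. Check under the microscope, and digest longer if intact round cells remain.
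3. If they persist, vortex with an equal volume of ether for 30 seconds in the hood, leave for 10 to 15 minutes and recover the aqueous layer. Alternatively, try 55°C for 10 minutes, testing an aliquot first because spore tolerance varies.
4. Wash, resuspend in 0.1% Triton X-100 and sonicate in short bursts on ice until most spores are single.
5. Plate dilutions for 100 to 200 colonies per plate. Treat unsporulated diploid cells in parallel, which should give almost none.

If the diploid is heterozygous for can1, plating on canavanine medium without arginine removes nearly all the unsporulated cells. Pick small colonies as well as large ones, since EMS mutations often slow growth.

If you only need 60 to 80 segregants, I would simply dissect 20 tetrads. It takes an afternoon and also shows whether your evolved trait segregates 2:2.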